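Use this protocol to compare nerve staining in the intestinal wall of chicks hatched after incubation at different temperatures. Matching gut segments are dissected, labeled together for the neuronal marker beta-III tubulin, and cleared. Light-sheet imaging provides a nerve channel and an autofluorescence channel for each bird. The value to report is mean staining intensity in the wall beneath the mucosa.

1. Inspect 3D surface reconstructions from every side, blinded, because outer muscle and myenteric plexus can detach almost invisibly.
2. Retain only wall with complete myenteric and submucosal plexuses, since peeling mimics poor innervation.
3. Display the nerve channel and remove bundles arriving from outside, because autofluorescence outlines can retain these bright structures.
4. Divide summed original signal by retained wall volume, so that region size does not drive the result.
5. Measure without trimming too, because these biases are unquantified and the supporting examples come from mice.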